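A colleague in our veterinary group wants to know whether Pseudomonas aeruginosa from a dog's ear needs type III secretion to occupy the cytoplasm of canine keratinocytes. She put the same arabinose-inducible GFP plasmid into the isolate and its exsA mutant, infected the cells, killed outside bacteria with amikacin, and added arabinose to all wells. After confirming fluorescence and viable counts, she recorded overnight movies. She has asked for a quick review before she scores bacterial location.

I would hold off on scoring, because the label may have altered the behavior she wants to measure. In bacteria carrying this plasmid, arabinose can reduce type III secretion and cytoplasmic spread. The exsA mutant stays in vacuoles anyway, so treating both alike tends to make the parent resemble the mutant. Good fluorescence, normal counts and similar host death cannot exclude this.

The main repair is to give the parent a GFP reporter driven by a type III secretion promoter, in place of the inducible plasmid. It needs no inducer and marks cytoplasmic bacteria reliably. Only the exsA mutant, which cannot activate that promoter, should keep inducible GFP.

She should pilot the parent with each label and compare the fraction of invaded cells showing spread. She should also grow it with and without the inducible plasmid, each with and without arabinose, trigger secretion with 2 mM EGTA, and run precipitated supernatant proteins on a gel, normalized to culture density. Her existing movies are a fair comparison only if secretion and spread are both preserved. The evidence covers one strain background and one construct, so her isolate needs its own check.

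For the repeat, she can start with a multiplicity of 10 and change to medium with 200 µg/mL amikacin and propidium iodide at 3 hours. At 3.5 to 3.75 hours, she should dilute 10% L-arabinose tenfold into the mutant's wells, giving 1%. She should then image hourly from 4 to 20 hours, scoring only invaded cells that exclude the dye. Brightness cannot be compared between the promoters.

Her conclusions about the parent will apply to bacteria expressing the secretion system, since the reporter misses the rest and undercounts vacuolar residents. For the complete distribution, she should add inside/outside antibody staining of parallel fixed wells.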